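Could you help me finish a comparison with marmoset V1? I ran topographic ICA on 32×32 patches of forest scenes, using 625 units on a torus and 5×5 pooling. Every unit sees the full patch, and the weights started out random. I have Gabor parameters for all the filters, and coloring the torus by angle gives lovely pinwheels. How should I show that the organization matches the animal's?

Every unit sees the full patch, so nothing ties its place on the torus to a place in the image. Pooling produces only local retinotopy, whereas marmoset V1 is smoothly retinotopic throughout. Your separate domains may pile onto the same pixels and mix completely.

First, replot the units at their fitted (x, y) centers with a cyclic orientation scale and no smoothing. Omit fits whose mean absolute error exceeds 12.5% of the filter's range. Make this your main figure, with the torus alongside.

Next, form four, five and six equal orientation classes. Bin each class's M centers into B ≈ M equal cells and compute D = Σ p log(pB), where p is each occupied cell's fraction. Find its percentile among 10,000 uniform random sets of M points. Typical or low D argues against marmoset-like domains. High D is inconclusive until it also beats orientations shuffled among your centers.

Last, verify that synthetic domains are detectable with your unit count, patch size and realistic scatter. I expect your domains to vanish, so postpone the pinwheel statistics.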